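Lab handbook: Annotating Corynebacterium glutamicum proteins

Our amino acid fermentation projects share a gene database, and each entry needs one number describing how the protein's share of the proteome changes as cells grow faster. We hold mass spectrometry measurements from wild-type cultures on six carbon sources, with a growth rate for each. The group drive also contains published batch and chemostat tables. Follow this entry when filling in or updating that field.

Do not fill the field from our measurements alone. Slopes from any one study carry its errors and choice of media, and many change sign elsewhere.

1. Gather all wild-type, steady-state datasets covering at least a twofold range of growth rates, because narrow ranges define slopes poorly. Aim for dozens of conditions in total. Ribosome profiling counts if synthesis is an acceptable proxy.

2. Match identifiers to one reference genome and express everything as copy fractions, so that values are comparable. Divide mass fractions by molecular weight, then rescale each sample to sum to one.

3. In each dataset, retain proteins detected in at least half the conditions. Add a pseudocount near the smallest detected fraction to allow logarithms. Repeat with zeros treated as missing, since they can control a fit.

4. Regress ln(fraction) on growth rate within each dataset, using three or more conditions. Save the slope k and standard error SE. Never pool the raw tables, because offsets between laboratories can pass for growth effects.

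5. For proteins present in most datasets, enter Σ(k/SE²)/Σ(1/SE²). This is the essential step, as it lets independent errors partly cancel while favoring precise fits. Inspect the weights, since a small dataset can have a tiny SE by luck.

6. Record sign agreement between datasets and each one's version of any genome-wide trend of interest, so that users can see disagreements.

7. Draw about 100 random subsets of conditions at each of several sizes, rebuild the values, and plot that trend's correlation against size. If it is still strengthening at full size, you are probably underestimating it.

These values average over environments, so do not use them for questions about nitrogen limitation alone, for example. Disagreement can reflect real regulation as well as noise. The cutoffs and weights are working defaults, so vary them and check that your conclusions hold.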